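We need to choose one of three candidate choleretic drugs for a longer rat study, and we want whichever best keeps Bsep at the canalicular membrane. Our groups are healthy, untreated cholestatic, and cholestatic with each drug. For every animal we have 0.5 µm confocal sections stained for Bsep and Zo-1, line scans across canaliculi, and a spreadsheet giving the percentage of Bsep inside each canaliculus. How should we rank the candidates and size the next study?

Rescore the line scans first, because both decisions depend on the readout. Your percentage includes the canalicular center, where a thin section can hit either empty lumen or transporter-rich microvilli. Probably for that reason, it discriminates poorly, and it could make a useful drug look inactive or inflate the number of rats you need.

Choose scans by Zo-1 only, keeping those with two resolved peaks matched within 15%, a valley under 20% of the lower peak, and flat tails. Use the best 20–30 per image. On both sides, total the Bsep in a 0.5 µm window centered on the peak (M), the following 0.5 µm outward (N), and a 1 µm window deeper in the cell (F). Compute **M/(N + F)**, ignoring the center, and average by rat.

Make sure that healthy rats agree and untreated cholestatic rats score lower. Then rank the drugs by recovery toward the healthy mean, with confidence intervals. Size the follow-up from the between-rat standard deviation and the smallest recovery worth detecting, counting animals as the replicates.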